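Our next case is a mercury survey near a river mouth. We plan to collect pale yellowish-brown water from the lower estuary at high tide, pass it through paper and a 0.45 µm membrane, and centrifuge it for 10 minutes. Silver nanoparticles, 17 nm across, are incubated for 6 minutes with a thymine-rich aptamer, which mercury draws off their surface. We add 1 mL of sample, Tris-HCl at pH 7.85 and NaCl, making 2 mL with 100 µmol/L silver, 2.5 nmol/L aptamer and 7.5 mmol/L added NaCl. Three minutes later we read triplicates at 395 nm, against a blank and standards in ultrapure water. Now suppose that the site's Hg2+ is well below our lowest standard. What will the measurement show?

The assay reports mercury indirectly: losing aptamer lets salt aggregate the silver, which lowers absorbance at 395 nm. A sample with negligible mercury will match the blank only if its other contents leave the particles equally stable.

Salt is the main concern. Lower-estuary water at high tide is probably half to nearly full seawater, containing roughly 250 to 500 mmol/L chloride and 25 to 50 mmol/L magnesium. Neither filtration nor centrifugation removes these. After twofold dilution, the tube holds roughly 125 to 250 mmol/L chloride, some 15 to 35 times the deliberate addition, plus 12 to 25 mmol/L magnesium. A few millimoles per litre of divalent cations usually suffice to aggregate such particles.

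Protection is thin by comparison. At roughly 150,000 atoms per particle, 100 µmol/L silver gives about 0.7 nmol/L particles, or only four aptamers each. Once repulsion is screened, collisions at this concentration produce aggregates within seconds, well inside the three-minute wait. The response should therefore be near saturation whether mercury is present or not.

The yellow-brown organic matter could act the other way, by absorbing at 395 nm and coating the particles. However, its absorbance is probably a few hundredths in a 1 cm cell, against roughly 1 or more for dispersed silver, and humic coatings are unlikely to withstand this much magnesium and calcium.

The measurement will most likely show a large absorbance drop, read falsely as high mercury, possibly beyond the top standard, with closely agreeing triplicates. Mercury-free water of matching salinity should reproduce the drop. Matrix-matched standards or standard additions cannot restore an already saturated response, so the mercury must be separated from the salts first, or measured by cold-vapour atomic fluorescence.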